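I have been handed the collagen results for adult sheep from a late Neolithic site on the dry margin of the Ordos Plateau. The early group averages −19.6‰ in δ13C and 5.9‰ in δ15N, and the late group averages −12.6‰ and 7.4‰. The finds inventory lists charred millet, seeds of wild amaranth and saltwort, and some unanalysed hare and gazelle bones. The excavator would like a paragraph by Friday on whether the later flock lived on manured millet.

The amaranth and saltwort catch my eye, because both are wild C4 forage here. Such herbs can be naturally richer in nitrogen-15 than the C3 plants around them, by some 2.3‰ on average in this part of China and roughly 1–5‰ by species. Sheep eating more of them would rise in both isotopes, so I cannot credit the whole 1.5‰ to manure.

First I need the offset, D. I would prefer plants compared within the same unmanured sites, since climate moves the baseline, and weighted by what sheep eat. For Friday I will borrow 2.3‰.

Next I need the diets. Provisional collagen endpoints of −21‰ and −7‰ give C4 fractions, f, of 0.10 and 0.60. Both groups are adult sheep, so the trophic step drops out. My expectation for wild feeding is D × 0.50 = 1.15‰, which leaves only 0.35‰ unexplained.

If the plants differ in nitrogen concentration, I should use f × N4/(f × N4 + (1 − f) × N3). Were the C4 concentration 1.5 times the C3 one, my shares would become 0.14 and 0.69, and my expectation about 1.3‰.

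The choice of D matters far more. At 1‰ I have 1.0‰ left, at 3‰ nothing, and at 5‰ I overshoot by 1.0‰. I will also show zero and −1‰, which leave 1.5‰ and 2.0‰. I will propagate the errors in diets and group means, but doubt about D already swamps 0.35‰.

Support for the offset is uneven, and my default rests on modern leaves of few species. I will request the hare and gazelle analyses, to estimate D from their slope of δ15N against f, and have the millet measured.

My paragraph will say that wild plants can account for the change, while millet feeding remains possible. If local data leave a clear surplus, I will weigh manuring against dry pasture, dung-enriched grazing and physiology.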